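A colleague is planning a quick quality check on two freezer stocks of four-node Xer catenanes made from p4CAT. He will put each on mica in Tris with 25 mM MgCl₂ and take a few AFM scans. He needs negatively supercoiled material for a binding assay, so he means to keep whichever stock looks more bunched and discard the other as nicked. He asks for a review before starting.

He could throw away the better stock. After Mg²⁺ deposition, these catenanes can look more bunched when nicked and more open when negatively supercoiled.

To learn what shape means under his protocol, he should split one supercoiled preparation into nicked and mock-treated halves, purify them identically, verify them by gel, and image them under matching conditions. For choosing a tube, however, electrophoresis is enough, because it distinguishes the forms without adsorption. He should run both stocks beside nicked and supercoiled standards and keep the one with the larger supercoiled fraction.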